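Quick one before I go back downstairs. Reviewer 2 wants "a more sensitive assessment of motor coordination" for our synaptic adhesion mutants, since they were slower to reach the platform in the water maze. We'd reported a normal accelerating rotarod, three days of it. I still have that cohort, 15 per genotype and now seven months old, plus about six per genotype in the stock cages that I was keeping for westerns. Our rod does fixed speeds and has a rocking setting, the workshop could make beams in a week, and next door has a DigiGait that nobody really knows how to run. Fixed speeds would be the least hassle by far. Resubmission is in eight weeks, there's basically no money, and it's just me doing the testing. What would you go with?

I'd order the beams today and test your 15 per genotype. Their three days on the rod may have taught the mutants enough to hide a deficit even at high fixed speeds, so they need an unfamiliar task. Foot slips can also reveal deficits that the rotarod misses, and a different task is likelier to satisfy the reviewer.

Ask for 1 m beams, 12 and 6 mm wide, plus a round one of about 10 mm, mounted 50 cm above padding with a dark goal box. Train on the wide beam for three days with three or four crossings daily, then record two or three crossings per beam on day four. Film with a phone, using a mirror to show the far hind paw, and score slips and crossing time over the middle 80 cm, blind to genotype. Make slips on the 6 mm beam your primary measure, average per mouse, and record body weights. Allow three weeks, including building and scoring.

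Rocking is also new to them, so use it as a quick extra or if the workshop is late. Try two trials at 10 rpm, reversing about every 15 s, capped at 300 s. Fixed speeds are better tried on the stock mice, if naive, before the westerns, though six per genotype would make a weak negative result. Try 8, 16, 24, 32 and 40 rpm, twice each, capped at 60 s. If you use the trained cohort instead, report any null as possibly masked by practice. I'd only tackle the DigiGait if the reviewer specifically wants gait analysis.

Also pull swim speed and path length from your water maze tracks, plus any visible platform trials. The real question is whether poor swimming explains the latency. Longer paths at normal speed support a learning deficit, whereas normal paths at lower speed mean you should soften that claim, whatever the beams show.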